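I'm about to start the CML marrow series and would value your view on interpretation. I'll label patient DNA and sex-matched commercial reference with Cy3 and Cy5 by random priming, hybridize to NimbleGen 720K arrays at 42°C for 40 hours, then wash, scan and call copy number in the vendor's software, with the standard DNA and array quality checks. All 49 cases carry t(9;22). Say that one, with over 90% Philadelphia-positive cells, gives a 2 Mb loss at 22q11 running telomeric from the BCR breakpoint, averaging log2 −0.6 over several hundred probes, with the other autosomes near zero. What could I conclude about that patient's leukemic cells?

Let me start with the size of the shift. Losing one copy in 90% of cells leaves an average of 1.1 copies, which ideally gives a log2 ratio of about −0.86. Arrays usually compress ratios somewhat, so −0.6 is a reasonable value for a single-copy loss in most of the sample, though I wouldn't use it to calculate an exact clone size.

Could labelling, hybridization or the software produce that with no DNA missing? Individual probes are noisy, but random scatter averages down to very little over several hundred of them. Dye bias and GC-related waves can move neighbouring probes together, and 22q is GC-rich, but these effects are usually much smaller and would appear in other GC-rich regions too. Your other autosomes are near zero. An artefact would also have to begin precisely at the BCR breakpoint, just where we know the chromosome has broken. With the usual quality checks passed, I would take the loss as real.

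The direction tells us where it probably sits. In t(9;22), the centromeric, 5′ part of BCR stays on the Philadelphia chromosome and joins ABL1. Everything telomeric of the breakpoint, including 3′ BCR, moves to the derivative chromosome 9. Your missing segment is therefore material that should have ended up on der(9), where deletions beside the junction occur in roughly 10–15% of CML. The array measures dosage, so that location is an inference from the translocation, but it is a well-founded one.

You could conclude that most or all of this patient's leukemic cells have lost one copy of about 2 Mb of 22q11, including 3′ BCR and the neighbouring genes. Their translocation is unbalanced, with the pattern of a der(9) deletion that leaves the BCR::ABL1 fusion on the Philadelphia chromosome intact.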